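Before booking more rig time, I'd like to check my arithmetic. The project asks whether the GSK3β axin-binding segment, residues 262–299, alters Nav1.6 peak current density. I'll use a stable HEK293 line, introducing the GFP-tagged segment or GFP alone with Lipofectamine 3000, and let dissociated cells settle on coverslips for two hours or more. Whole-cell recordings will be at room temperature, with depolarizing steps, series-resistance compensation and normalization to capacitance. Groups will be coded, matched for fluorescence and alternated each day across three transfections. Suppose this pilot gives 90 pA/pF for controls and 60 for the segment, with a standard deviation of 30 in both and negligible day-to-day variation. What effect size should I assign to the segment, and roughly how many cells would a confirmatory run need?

Let's follow a cell to the pipette. It takes up lipid and DNA, expresses the construct, and is then detached and dropped onto glass. Dissociation can stress it and, if proteases are used, damage some surface proteins. However, it gets at least two hours to recover, keeps expressing the segment throughout, and arrives compact enough to clamp well. Controls make the same journey. To create a one-third difference, recovery would have to differ systematically between groups, which is unlikely when we alternate coded, fluorescence-matched cells.

After break-in, the cell starts exchanging its contents with the pipette. Could the segment wash out? A GFP fusion leaves over minutes, and any change in surface channel number should persist through a normal recording. Washout would also tend to shrink an effect, and the pilot already includes whatever loss occurs. We just keep the same delay from break-in to measurement.

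Now we can do the arithmetic. The difference is 90 minus 60, or 30 pA/pF, and dividing by the common standard deviation of 30 gives 1.0. With negligible day-to-day variation, we can reasonably count cells as the units. For a two-sided test at 0.05 with 80% power, we need about 16 divided by the squared effect size per group, or 17 with the exact calculation.

So we assign the segment a reduction of 30 pA/pF, or 33%, with a Cohen's d of 1.0. We need about 17 usable cells per group for 80% power, or 23 for 90%, again spread over several transfections. Since the pilot estimate is imprecise, booking for about 26 per group would retain 80% power if the true d were 0.8.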